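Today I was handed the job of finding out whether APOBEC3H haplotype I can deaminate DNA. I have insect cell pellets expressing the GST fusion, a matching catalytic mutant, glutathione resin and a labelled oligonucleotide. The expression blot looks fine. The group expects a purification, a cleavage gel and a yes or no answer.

My habit would be to elute first, but that can leave this fusion with no detectable activity. I could never report "no" from an inactive eluate.

I will therefore add the oligonucleotide straight to freshly washed beads, with mutant beads alongside. Bound enzyme also declines in the fridge, so capture and assay must share a day. After two hours suspended at 37°C, I will take the supernatant through uracil DNA glycosylase, alkali and a denaturing gel.

The loss is unexplained and unquantified. I can check it against an equal amount of protein eluted from my batch.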